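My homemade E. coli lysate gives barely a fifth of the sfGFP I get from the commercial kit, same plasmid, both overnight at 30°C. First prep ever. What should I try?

I'd titrate magnesium first. A fifth of the kit's yield is a respectable first prep, and every lysate has its own optimum, which can be narrow. Try 4 to 20 mM magnesium glutamate in 2 mM steps, then 60 to 200 mM potassium glutamate at the best magnesium level. Start with about 30% extract by volume and 5 to 10 nM plasmid. Keep reactions to 10 to 15 µl in 1.5 or 2 ml tubes, since both energy metabolism and sfGFP maturation need oxygen.

Next, if your plasmid has a T7 promoter, the lysate may be short of polymerase. Add purified T7 RNA polymerase to one reaction in the same experiment. If that helps, make the next batch from BL21 Star (DE3), induced with 1 mM IPTG at an OD600 of about 0.6.

The energy mix is the third suspect, because PEP and nucleotides degrade and acidic stocks pull the pH down. If the kit supplies its extract and premix separately, swap them with yours in both directions. Good yield from your lysate in their premix points to your mix, so remake it with fresh, neutralized stocks and a complete, well resuspended amino acid mixture. Good yield from their extract in your mix points to your lysate.

If the lysate is at fault, run a Bradford. Expect roughly 30 to 50 mg/ml, with much less suggesting poor lysis or too much buffer. For the next prep, grow cells in well aerated 2xYTPG, harvest at an OD600 near 3, wash three times in cold S30 buffer, and resuspend at 1 ml per gram. Sonicate 1 ml portions in ice water with 10 second pulses and rests, comparing about 300, 500 and 700 J. Spin at 12,000 × g for 10 minutes at 4°C and flash freeze single-use aliquots. For a native E. coli promoter, add an hour's runoff at 37°C and a second spin before freezing, which often helps considerably. Runoff can also recover some T7 expression lost to oversonication, so if you're unsure of your dose or strain, split the prep and compare with and without it.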